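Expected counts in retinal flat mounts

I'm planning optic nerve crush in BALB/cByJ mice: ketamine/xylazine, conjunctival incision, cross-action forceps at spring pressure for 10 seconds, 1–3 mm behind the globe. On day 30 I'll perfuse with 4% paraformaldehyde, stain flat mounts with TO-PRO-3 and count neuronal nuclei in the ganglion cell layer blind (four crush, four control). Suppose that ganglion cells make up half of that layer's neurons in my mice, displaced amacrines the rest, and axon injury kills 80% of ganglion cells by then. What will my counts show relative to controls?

I start with what TO-PRO-3 lets me count. It stains ganglion cells and displaced amacrines alike, so of every 100 neurons in a control field, 50 are vulnerable to axon injury. Killing 80% of those leaves 10 ganglion cells and 50 amacrines.

Could the forceps also interrupt the retinal blood supply? Sustained ischaemia would kill amacrines as well and push the count lower. In mice, though, the retinal artery enters the nerve very close to the globe, and a crush 1–3 mm back should largely spare it. Ten seconds of compression is also far short of the tens of minutes needed for substantial ischaemic death. It would take lasting vessel damage, which I would regard as an occasional surgical accident that a look at the fundus after surgery should reveal.

I also wonder whether glia or dying cells could pad the count. By day 30 most apoptotic debris should have cleared, and elongated endothelial nuclei and small, dense microglial nuclei can generally be distinguished from neuronal ones. Some misclassification might shift the result by a few percentage points, which is small beside the expected loss.

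So I expect crushed retinas to show about 60% of the control neuronal density at matched eccentricities, a reduction of about 40%. That is how an 80% ganglion cell loss appears in this assay, with roughly five of every six remaining neurons being displaced amacrines.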